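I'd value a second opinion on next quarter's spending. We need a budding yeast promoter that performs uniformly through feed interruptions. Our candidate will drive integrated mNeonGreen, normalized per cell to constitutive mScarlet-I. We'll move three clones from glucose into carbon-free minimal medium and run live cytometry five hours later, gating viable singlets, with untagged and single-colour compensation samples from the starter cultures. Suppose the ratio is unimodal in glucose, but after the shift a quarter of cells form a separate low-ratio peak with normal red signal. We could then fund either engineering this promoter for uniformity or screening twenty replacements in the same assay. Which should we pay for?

Both spending options assume that the low peak reflects promoter activity, so I first want to see whether that is physically plausible. Unless it carries a degron, mNeonGreen is long-lived, and cells without carbon barely divide. Even complete promoter shutdown should leave most existing green protein in place after five hours. Transcription could explain the split if the other three quarters had become brighter, but strong new synthesis without carbon is difficult. A fall below the glucose ratio would be particularly hard to blame on the promoter.

Dead cells and doublets are gated out, and construct loss is unlikely with integrated reporters in three clones. Starvation can change autofluorescence, making starter culture controls imperfect, but that should matter little if the reporter is reasonably bright.

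Could the protein be present but dim? Without glucose, yeast lose much of their proton pumping, and in ordinary acidic minimal medium the cytosol can fall to pH 6 or below. The pKa of mNeonGreen is about 5.7, while mScarlet-I is somewhat more acid tolerant. Cells that acidify most could therefore lose green preferentially, retain nearly normal red, and still exclude a viability dye. The two peaks would then represent different metabolic states, and twenty replacement promoters could all reproduce them.

Fortunately, acid quenching is rapidly reversible. I would take starved cells and measure them before and after equilibration in buffer near pH 7.5 with a protonophore or gentle permeabilization, including cycloheximide to prevent new synthesis and treating glucose-grown cells identically. Peaks merging within minutes would show that reporter abundance was similar all along.

I think pH is more likely than promoter heterogeneity, though it remains an inference, so I would fund neither project until that inexpensive test is done. If the peaks merge, keep the candidate and measure it at clamped pH. If they persist, sort the two populations and compare reporter mRNA, paying for the replacement screen only if that reveals a real expression difference.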